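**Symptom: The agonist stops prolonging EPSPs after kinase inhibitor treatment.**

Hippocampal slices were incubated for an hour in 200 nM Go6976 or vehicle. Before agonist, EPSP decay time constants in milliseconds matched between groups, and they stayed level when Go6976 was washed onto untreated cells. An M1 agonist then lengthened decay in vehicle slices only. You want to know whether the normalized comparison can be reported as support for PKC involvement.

Yes, report it as usual. False blocks arise when an inhibitor prolongs EPSPs beforehand, as CK2 inhibitors such as TBB can even with SK channels blocked. Normalization then hides the shift, and apamin-sensitive current must decide the matter. Here the raw baselines match and the wash-in was flat, so that cause is absent. Compare the percentage change between groups, give its confidence interval, and describe the lost response as supporting a role for PKC. Inhibitor effects vary among laboratories, so recheck raw baselines whenever you change drug or preparation.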